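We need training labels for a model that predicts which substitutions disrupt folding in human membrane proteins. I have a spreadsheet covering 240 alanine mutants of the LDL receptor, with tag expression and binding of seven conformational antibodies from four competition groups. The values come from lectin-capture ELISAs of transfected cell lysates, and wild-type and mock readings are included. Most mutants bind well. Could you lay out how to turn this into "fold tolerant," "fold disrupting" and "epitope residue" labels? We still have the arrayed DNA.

The number of mutants that look misfolded in an antibody panel can depend heavily on how the antigen is presented. A region may appear tolerant after solubilization and lectin capture yet lose binding broadly in cells. Your largest class is therefore unconfirmed, and a model trained on it could learn the behavior of your preparation.

1. Confirm with wild type that the lysate and antibody amounts were in the linear range, and repeat saturated measurements.
2. Run the panel by flow cytometry on fixed, permeabilized cells, with titrated antibodies and signal above five times background. This is the essential addition, and it must include mutants that passed the ELISA. If you sample, cover conserved and buried positions and leave untested mutants unconfirmed.
3. Convert both datasets using 100 × (mutant − mock)/(wild type − mock). Withhold folding labels where tag expression is below about 40%.
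4. Within each format, flag mutants for which all seven antibodies are below 50%.
5. Compare calls by mutant and domain, replicating those near the threshold. Label retention in both as tolerant and impairment in both as probably disrupting. Keep format-dependent mutants out of both classes.
6. Examine those disagreements through surface delivery or LDL uptake. Store the results separately, since poor uptake does not prove misfolding.
7. Among unflagged mutants, label candidate epitope residues where the test antibody is below 25% and noncompeting controls exceed 75%. Inspect the structure, because residues supporting an epitope from underneath can also qualify.

The evidence for large format differences is narrow and their cause is unproven. Your assays may mostly agree, but no numerical adjustment can replace checking. Cytometry can also miss effects that ELISA detects, so keep both columns. If new experiments are impossible, name the label "binding retained after solubilization and lectin capture," and do not train on it as fold tolerance.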